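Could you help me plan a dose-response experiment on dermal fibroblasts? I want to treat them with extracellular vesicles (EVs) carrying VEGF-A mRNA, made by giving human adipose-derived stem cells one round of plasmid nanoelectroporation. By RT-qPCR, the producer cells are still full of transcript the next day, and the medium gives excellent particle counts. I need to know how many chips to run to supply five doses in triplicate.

The usual approach sizes production from next-day particle counts, but late particles may carry little mRNA. EV mRNA can peak alongside cellular mRNA, near 8 hours, then drop quickly even as release peaks around 12 hours.

First collect and replace the medium every 4 hours from poration to 32 hours. Measure small-EV particles, N, and DNase-treated transcript copies, M. Pool from time zero, stopping when intervals add many particles but few copies, provisionally at 16 hours. Divide the copies your doses require by the pooled copies per chip, and convert doses to particles using ΣM/ΣN.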